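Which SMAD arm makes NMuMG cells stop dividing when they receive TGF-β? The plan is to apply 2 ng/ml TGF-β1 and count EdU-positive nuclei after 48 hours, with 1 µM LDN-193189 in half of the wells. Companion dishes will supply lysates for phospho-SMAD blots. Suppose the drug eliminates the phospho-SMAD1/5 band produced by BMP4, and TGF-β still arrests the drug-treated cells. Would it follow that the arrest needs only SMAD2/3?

Work backward from the conclusion. To exclude SMAD1/5, you need arrest in cells whose TGF-β-induced phospho-SMAD1/5 is gone. The BMP4 lane cannot supply that premise, because in NMuMG this LDN-193189 dose is a complete block against BMP4 and a partial one against TGF-β. Arrest driven by SMAD2/3 and arrest sustained by leftover phospho-SMAD1/5 could give the same EdU count.

Now trace where the bands come from. TGFBR1 makes phospho-SMAD2 directly, and makes phospho-SMAD1/5 by activating ACVR1, a target of LDN-193189. Restraining TGFBR1 as well therefore cuts the input to an already weakened branch. A full block, such as 10 µM SB-431542, would silence both branches and leave you unable to tell them apart.

The treatment that separates them is 0.125 µM SB-431542 together with 1 µM LDN-193189. It leaves no detectable induced phospho-SMAD1/5 and most of the phospho-SMAD2. Take the companion lysates at one hour, since by 48 hours the SMAD1/5 signal has faded even without drugs. Count EdU under both inhibitors, and call SMAD1/5 dispensable only if the arrest holds there.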